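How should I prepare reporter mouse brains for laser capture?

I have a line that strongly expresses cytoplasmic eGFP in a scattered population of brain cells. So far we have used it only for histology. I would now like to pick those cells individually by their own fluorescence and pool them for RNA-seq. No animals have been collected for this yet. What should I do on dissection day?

Best answer: Most people would snap-freeze a brain, find the cells faint, and switch to paraformaldehyde. That recovers the signal but leaves less RNA, of poorer quality. You can keep bright eGFP cells identifiable with sucrose alone, provided it goes in before the brain freezes.

1. Flush the circulation with 20 ml of PBS, then 20 ml of PBS containing 20% sucrose. Leave out all fixative.
2. Keep the brain in PBS with 30% sucrose in the fridge until the next morning.
3. Freeze it in isopentane cooled to −40 °C and hold it at −80 °C for at least a day.
4. Cut 8-µm sections, dehydrate them through ethanol and xylene, and vacuum-dry for an hour or more before picking.

Leaving unfixed tissue overnight sounds risky, but an RNA integrity number (RIN) above 8 is still attainable. This has been shown in one lab's CX3CR1-eGFP mice, so try your line first. Judge fluorescence once the slide is completely dry, and get a RIN from the leftover section. Fall back on fixation or rapid immunolabelling only if that fails.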